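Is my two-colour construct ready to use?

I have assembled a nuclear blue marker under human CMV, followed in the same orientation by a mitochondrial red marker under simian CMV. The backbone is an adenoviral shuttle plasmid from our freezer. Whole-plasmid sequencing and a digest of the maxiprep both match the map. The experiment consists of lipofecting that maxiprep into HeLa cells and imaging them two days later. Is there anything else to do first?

The usual approach is to verify the plasmid and get on with the experiment, and its flaw is that it misses anything that changes afterwards during virus growth. That matters when a layout like yours is propagated as an adenoviral vector. Human and simian CMV can then recombine, despite only about 61% identity, and the gene between them may be largely lost within three passages. For that use, you would pair CMV with an unrelated promoter such as EF1α and examine DNA from the purified virus.

You, however, are putting the maxiprep itself into cells. There are no rounds of viral replication to generate and enrich deleted genomes, and even duplicate CMV promoters can be maintained stably in bacterial plasmids. Your sequencing and digest describe the very DNA that the cells will receive.

So go ahead with the construct as it is. Measure the DNA concentration, transfect according to your normal protocol, include an untransfected well for background, and image both channels at two days. You have no reason to change either promoter.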